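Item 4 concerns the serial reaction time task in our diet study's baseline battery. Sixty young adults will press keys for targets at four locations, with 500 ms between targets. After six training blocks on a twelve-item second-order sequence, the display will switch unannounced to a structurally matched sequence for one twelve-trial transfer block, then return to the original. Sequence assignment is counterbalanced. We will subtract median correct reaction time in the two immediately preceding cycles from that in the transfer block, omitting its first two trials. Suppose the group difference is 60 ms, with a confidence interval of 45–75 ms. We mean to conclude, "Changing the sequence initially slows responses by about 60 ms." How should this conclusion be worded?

The claim is a modest one about the immediate cost of a switch, so what matters is whether the retained trials measure that cost. Participants enter the comparison cycles well practised, and the new sequence arrives unannounced at the same pace. No instruction or change of task is described that would slow them independently. The first two transfer trials straddle the old and new sequences, and because a second-order prediction depends on the two preceding locations, omitting them is appropriate.

That leaves at most ten responses per person. Such a median is noisy and would be a weak individual score, but the conclusion concerns sixty people, and the interval already reflects that noise. Medians of skewed reaction times are biased slightly upward in small samples, although the difference between ten and twenty-four trials should amount to only a few milliseconds. Discarding errors removes some trials on which the old expectation won, but the stated measure is correct response time, and the sentence makes no claim about accuracy.

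An intrinsically harder transfer sequence could mimic a switching cost, but structural matching and counterbalancing address that. Fatigue or continued practice could hardly produce 60 ms across adjacent cycles lasting seconds. Participants might begin learning the new sequence, or abandon their old predictions, during a long transfer block, thereby diluting the effect. Here they see only one cycle, and the word "initially" confines the claim to that window. The return to the original sequence comes afterwards and cannot affect the subtraction.

Some participants may notice the change, and surprise may contribute to their slowing. That would matter for a claim about implicit learning, but it is still a consequence of changing the sequence, which is all the authors assert.

The wording is sound, and I am confident it can stand with the interval added: "Changing the sequence initially slows responses by about 60 ms (confidence interval 45–75 ms)."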